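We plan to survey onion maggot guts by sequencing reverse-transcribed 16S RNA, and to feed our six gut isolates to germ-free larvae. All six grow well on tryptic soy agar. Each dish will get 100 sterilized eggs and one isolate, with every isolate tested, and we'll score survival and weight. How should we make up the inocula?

Culturing is the usual obstacle, but your isolates already grow on plates.

Pairing a survey with an inoculation does make me ask whether a molecular signal will be turned into cell numbers. That misleads when some cells carry more signal than others. In a mixture, RNA-based shares can oversupply the leading strain and leave survival below that of germ-free larvae, so DNA is the default for recipes. Labs' results are mixed, and you should check any such recipe in your own colony.

That error needs a ratio to act on, however, and your dishes get one isolate each. The survey decides neither their shares nor which are tested.

Go ahead in the ordinary way. Grow each separately, adjust to equal viable density in nutrient-free buffer, and set the dose from plate counts of the natural feeding substrate. Compare survival and weight with natural-community and germ-free controls, using dishes as replicates.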